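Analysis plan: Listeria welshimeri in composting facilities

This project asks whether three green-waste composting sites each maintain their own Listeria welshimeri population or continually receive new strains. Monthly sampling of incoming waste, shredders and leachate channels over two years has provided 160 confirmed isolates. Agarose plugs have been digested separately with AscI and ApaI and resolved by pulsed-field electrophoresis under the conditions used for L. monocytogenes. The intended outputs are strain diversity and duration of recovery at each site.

Inclusion. An acceptable AscI profile will qualify an isolate for all analyses, whatever its ApaI result. In the related species L. innocua, whole clones can be untypeable with ApaI, including abundant residents. Insisting on two profiles can then shorten apparent persistence and inflate diversity. Whether L. welshimeri does the same is uncertain, so we will measure its failure rate.

Grouping. Indistinguishable AscI patterns will be grouped following UPGMA clustering of Dice similarities at 1.5% position tolerance.

Unsuccessful digests. As a working limit, ApaI will be repeated once, on a newly prepared plug, alongside DNA known to be cut by ApaI. The XbaI-digested standard provides sizing and cannot verify ApaI activity. Runs with failed controls will be corrected, and plugs resisting both enzymes will be treated as suspect. A second failure with a working control and successful AscI digestion of the same plug will be accepted as the result "ApaI non-typeable".

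Type definitions. Each pulsotype will combine the AscI pattern with either an ApaI pattern or that result. "Not tested" will remain a separate category. Isolate totals will be checked before and after combined analysis to detect silent exclusions. AscI matches that differ in ApaI typeability will be reported as possibly related.

Confirmation. Because common failure is insufficient evidence of identity, representatives spanning sites and dates will undergo genome sequencing. Multilocus sequence typing is the fallback, although it can be less discriminating than AscI.

Persistence. A type must recur within one site over at least six months. Single-enzyme assignments will be labelled, and reintroduction with incoming waste will be considered.

Audit. ApaI failures will be cross-tabulated against AscI type and run. Concentration in a type across runs will suggest a strain characteristic, and concentration in a run will suggest a laboratory fault. Every type persistent by AscI alone but absent from the final list will require a written explanation.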